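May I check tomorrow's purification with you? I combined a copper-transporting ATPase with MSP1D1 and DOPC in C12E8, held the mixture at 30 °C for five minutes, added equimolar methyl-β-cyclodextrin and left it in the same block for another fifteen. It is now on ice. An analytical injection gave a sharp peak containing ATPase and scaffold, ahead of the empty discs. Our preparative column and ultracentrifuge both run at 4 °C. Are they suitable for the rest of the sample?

Yes, use both as they are. Cold causes trouble when cyclodextrin captures detergent from a chilled mixture, because even fluid DOPC then forms fewer, less uniform discs. Your mixture was at 30 °C before and throughout that step, and the sharp peak shows that it assembled well. Cooling finished discs is the normal next stage, so nothing needs rewarming.

Centrifuge at 100,000 × g for 20 minutes at 4 °C, run the supernatant in cold, detergent-free buffer, and pool the fractions containing both ATPase and scaffold ahead of the empty discs.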